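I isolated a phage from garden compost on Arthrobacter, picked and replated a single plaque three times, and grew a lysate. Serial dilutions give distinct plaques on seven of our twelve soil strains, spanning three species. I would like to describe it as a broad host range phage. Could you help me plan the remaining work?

Most people would tabulate the seven hosts under the phage's name. However, three purification rounds can leave two unrelated phages together, each contributing hosts. First sequence the lysate you assayed, assemble it de novo, and inspect every well-covered contig. Measure many intact particles by electron microscopy, looking for separate size groups. If two genomes and two clearly different tail lengths appear, pair them provisionally: the tail length ratio should approximate the tape measure gene length ratio. Then separate, verify and retest the phages. Until purity is checked, attribute those hosts to the lysate.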